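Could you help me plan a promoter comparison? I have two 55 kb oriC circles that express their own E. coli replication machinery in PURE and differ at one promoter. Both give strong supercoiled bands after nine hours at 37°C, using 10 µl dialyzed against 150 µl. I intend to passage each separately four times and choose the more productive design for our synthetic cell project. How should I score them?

Score them by full-length doublings, but change your mix first. Put dextran 200,000 at 8% (w/v) on both sides of the membrane in every passage. Otherwise, shortened circles may start competing for the replication proteins, and your ranking could reflect which lineage happened to acquire them first.

You probably do not need emulsions for four passages. The short circles seem to form when large ones break and are rejoined, and crowding can keep them scarce even though proteins are shared.

Begin three lineages per design at 50 pM, with dextran-free companions throughout. After each passage, let an aliquot finish replicating and measure its full-length supercoiled band against a dilution series. The ratio of output to input is both your fold amplification and your next dilution. Add up the log2 values and compare the designs against the spread among replicates.

Sequence the endpoints before choosing, because an origin mutant could imitate a better promoter. The mechanism is unproven and experience covers few constructs, so confirm that both stay free of accumulating lower bands.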